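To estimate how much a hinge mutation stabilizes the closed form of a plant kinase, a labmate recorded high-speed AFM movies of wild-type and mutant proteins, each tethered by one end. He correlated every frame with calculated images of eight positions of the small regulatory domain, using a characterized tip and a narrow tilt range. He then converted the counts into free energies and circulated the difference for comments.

This free-energy difference could mistake misassigned frames for a population shift. Tethered kinases move between scan lines, and static templates chase the torn edges, even with his tip and tilt precautions.

He should generate training scans in which every line has independently jittered position and angles, at least as ragged as either dataset, and teach a network to return the state and clean image. Orientation is fitted afterward, using only that state. Before recalculating energies, he should check assignments on distorted scans from unused trajectories and compare populations with independent measurements, since experimental evidence remains sparse.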